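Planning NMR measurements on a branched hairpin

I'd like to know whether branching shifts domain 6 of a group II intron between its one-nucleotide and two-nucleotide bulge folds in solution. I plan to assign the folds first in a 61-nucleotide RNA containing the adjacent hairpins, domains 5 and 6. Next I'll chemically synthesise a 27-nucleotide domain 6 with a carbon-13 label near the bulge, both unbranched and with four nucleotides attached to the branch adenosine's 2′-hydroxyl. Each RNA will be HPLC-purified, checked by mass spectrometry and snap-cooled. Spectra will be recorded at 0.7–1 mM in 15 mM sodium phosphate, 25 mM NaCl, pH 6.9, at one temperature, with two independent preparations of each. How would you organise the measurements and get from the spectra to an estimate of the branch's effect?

Assign both folds in the 61-mer using imino NOESY and carbon–proton correlations, transfer the assignments to the unbranched 27-mer, then compare the two short RNAs under identical conditions. If exchange is slow, integrate each fold's labelled peak in fully relaxed spectra, correcting for unequal transfer losses, and confirm the pairing with exchange spectroscopy. If it is fast, estimate populations from shifts against fold-locked references. Calculate K = [two-nucleotide]/[one-nucleotide] and ΔΔG = −RT ln(Kbranched/Kunbranched), using the duplicate preparations for rough uncertainty.

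Removing domain 5 could shift the baseline equilibrium, but both short RNAs share that truncation, so their comparison isolates the branch. A negative ΔΔG means that branching favours the two-nucleotide bulge.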